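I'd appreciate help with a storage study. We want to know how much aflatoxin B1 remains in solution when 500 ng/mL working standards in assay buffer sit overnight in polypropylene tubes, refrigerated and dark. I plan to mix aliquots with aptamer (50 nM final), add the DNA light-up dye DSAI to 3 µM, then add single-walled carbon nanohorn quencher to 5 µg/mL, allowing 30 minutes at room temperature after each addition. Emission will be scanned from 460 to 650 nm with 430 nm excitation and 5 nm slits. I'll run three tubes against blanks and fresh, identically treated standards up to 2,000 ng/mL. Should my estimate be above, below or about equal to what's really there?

Aflatoxin B1 is itself fluorescent, so it could in principle contribute signal directly. Its absorption peaks near 360 nm, however, and is negligible at 430 nm. It might also alter the brightness of the dye–aptamer complex or occupy some nanohorn surface, but either effect would occur equally in fresh standards of the same concentration and become part of the calibration.

The polypropylene could adsorb some of this moderately hydrophobic toxin overnight. That would be a real decrease in dissolved concentration, which is exactly what the study aims to measure. An aliquot transferred to a new vessel leaves the adsorbed toxin behind, and subsequent losses to tips and assay tubes are shared with the standards. The plastic could also release additives that affect the dye, but one cold night in aqueous buffer is unlikely to release enough to compete with 3 µM DSAI.

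The buffer could convert toxin into a product that the aptamer still recognises, masking a loss. A 10% overestimate would require roughly 50 ng/mL of a fully cross-reactive product. Lactone opening needs alkaline conditions, hydration needs fairly strong acid, and photolysis needs light, so such conversion is unlikely in cold, dark, near-neutral buffer.

The estimate should therefore be about equal to the concentration really remaining in solution, within ordinary assay scatter of roughly 10%. A reading clearly below 500 ng/mL should be taken as a real storage loss, most likely to the tube wall.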